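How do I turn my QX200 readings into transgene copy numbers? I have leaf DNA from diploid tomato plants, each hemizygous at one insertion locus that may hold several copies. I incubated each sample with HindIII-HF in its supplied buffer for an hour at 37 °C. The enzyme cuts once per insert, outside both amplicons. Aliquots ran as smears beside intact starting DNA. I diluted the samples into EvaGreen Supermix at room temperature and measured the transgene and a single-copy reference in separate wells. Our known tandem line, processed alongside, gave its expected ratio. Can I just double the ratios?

A hasty answer would label your counts too low because it spotted HindIII-HF, EvaGreen and room temperature together, and you would repeat a good plate for nothing.

That worry applies when intact DNA goes into the supermix and the enzyme is expected to cut it there during setup. HindIII-HF may do very little under those conditions, leaving tandem copies to share a droplet and count as one. Your DNA was cut beforehand, in the enzyme's own buffer at 37 °C, and both the gel and the known line confirm it. You need no further incubation or temperature test, so go ahead with the ordinary calculation.

1. Inspect each well. Apply your usual minimum for accepted droplets, commonly 10,000, and make sure that plenty of negative droplets remain.
2. Set the threshold between the positive and negative clusters for each assay, and check that the no-template wells look normal.
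3. Take the concentrations from the software. It calculates −ln(negative droplets / total droplets) and divides by droplet volume, which allows for separate molecules landing together by chance.
4. If the transgene and reference wells received different amounts of DNA, correct them to the same input.
5. Calculate copies per diploid genome as 2 × transgene concentration / reference concentration. The factor is two because a single-copy reference is present on both homologous chromosomes.
6. Report each estimate with a confidence interval that includes uncertainty in both concentrations. Check replicate agreement too, since separate wells add pipetting error.

Because your plants are hemizygous at one locus, the result is also the number of copies at that locus. Where an interval covers two neighboring integers, report both possibilities or run more wells.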